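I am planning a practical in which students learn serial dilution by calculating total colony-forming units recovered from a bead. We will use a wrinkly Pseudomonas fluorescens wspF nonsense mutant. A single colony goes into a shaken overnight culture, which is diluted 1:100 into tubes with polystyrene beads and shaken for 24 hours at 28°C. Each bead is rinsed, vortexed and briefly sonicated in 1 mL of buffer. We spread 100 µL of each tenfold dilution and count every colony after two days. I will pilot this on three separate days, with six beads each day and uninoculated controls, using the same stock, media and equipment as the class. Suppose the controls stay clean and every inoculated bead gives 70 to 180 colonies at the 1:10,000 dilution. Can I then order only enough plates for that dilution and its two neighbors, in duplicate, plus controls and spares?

Counts of 70 to 180 from 100 µL at 1:10,000 correspond to 7 to 18 million colony-forming units recovered per bead. The neighboring plates should carry about 700 to 1,800 colonies and 7 to 18 colonies. Students would therefore see one crowded dilution, one countable dilution and one sparse enough to show sampling noise, which suits the lesson well.

Wrinkly cells make a sticky matrix, so incomplete dispersal could lower the counts and make them erratic. Yet eighteen beads over three days would all have fallen within a threefold range, using the class's own stock, media and equipment. Whatever clumping remains is consistent enough for choosing dilutions, and the term colony-forming unit already allows for a colony starting from several cells.

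The strain could also produce smooth variants during shaken growth, through mutations that reduce its costly matrix production. That would matter if students were scoring morphology or counting only wrinkly colonies. They are counting every colony, and any effect of such variants on attachment is already included in your pilot totals. Clean uninoculated controls make it unlikely that contamination is supporting those numbers.

Beginners will rinse and pipette less consistently than you, and the pilot does not measure that. The neighboring dilutions provide a wide margin, though. A student who recovers ten times fewer cells will find 70 to 180 colonies at 1:1,000, and one whose suspension is ten times stronger will find them at 1:100,000. Errors much larger than that are usually missed transfers or mislabeled tubes, which are better handled by repeating the series on your spares than by giving everyone more dilutions to spread.

If the pilot comes out as you describe, I would expect nearly every group to get a countable pair of plates. Go ahead and order six plates per bead, covering 1:1,000, 1:10,000 and 1:100,000 in duplicate, plus the controls and spares you planned.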